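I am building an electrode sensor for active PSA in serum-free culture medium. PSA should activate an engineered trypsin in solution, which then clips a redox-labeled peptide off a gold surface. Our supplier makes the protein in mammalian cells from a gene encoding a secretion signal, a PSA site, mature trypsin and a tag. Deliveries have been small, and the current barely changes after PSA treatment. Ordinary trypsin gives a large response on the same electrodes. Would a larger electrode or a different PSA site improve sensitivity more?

I would redesign the protein's upstream region before trying either. Your electrodes already detect trypsin, but the gene omits trypsinogen's acidic, enterokinase-cleavable propeptide. It seems dispensable once PSA is the activator, yet leaving it out can reduce production and cost around fourfold in activity after activation. A larger electrode would not recover that enzyme, and another site would inherit the same handicap.

1. Ask for a gene encoding the secretion signal, the full native trypsinogen propeptide, your existing PSA site, mature trypsin and a C-terminal tag. Leave no extra residues between the PSA cut and the mature enzyme. One cleavage will then release all the upstream material.
2. Have both versions made under matched conditions. Request the yield per liter, and measure activity per milligram yourself with a soluble substrate. The design rests on little evidence, and whether it helps folding or site presentation is unknown, so confirm the gain directly.
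3. Follow activation with and without PSA. Expect a plateau after some hours, and set the sensor's preincubation from your own curve.
4. Fit substrate curves in solution, and divide the PSA-treated Vmax by the untreated Vmax. This gives the reagent's signal window independently of the electrode.
5. Show by immunoblot that the propeptide comes off, and sequence the new N-terminus to verify the cut.
6. Test other proteases your cultures may release. Enterokinase can activate the new protein even with the PSA site inserted, so the sensor will be unsuitable for media containing it. Keep the medium free of serum, whose inhibitors can block PSA.
7. Return to the electrodes and calibrate with known PSA additions to your medium, including zymogen-only and PSA-only blanks.

If you still need more sensitivity, compare alternative sites with the propeptide in place.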